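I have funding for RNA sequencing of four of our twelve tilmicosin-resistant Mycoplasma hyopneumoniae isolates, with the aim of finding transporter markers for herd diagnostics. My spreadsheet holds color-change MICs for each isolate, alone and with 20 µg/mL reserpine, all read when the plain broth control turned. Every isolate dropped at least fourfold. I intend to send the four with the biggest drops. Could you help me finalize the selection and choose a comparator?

A color-change MIC reports acid production, so anything that slows growth can push it down. Reserpine at 20 µg/mL inhibits M. hyopneumoniae, despite its use in other mycoplasmas. Your ranking may therefore partly reflect reserpine sensitivity, and no established correction can repair it.

Repeat the paired MICs at 5 µg/mL before ordering libraries. Strong shifts can still reach several hundredfold at that dose. Tolerance is known only for one laboratory lineage, so also grow your isolates without antibiotic at 0, 5, 10 and 20 µg/mL in matched solvent. Accept a dose only if color change is undelayed and daily colony counts track the control through 96 hours. Drop below 5 if necessary.

Rank again by MIC without reserpine divided by MIC with it, and sequence 23S rRNA domain V. Give three slots to isolates with reproducible shifts of fourfold or more, favoring large shifts without target mutations. Use the fourth for an unshifted target mutant, if you have one. Higher ABC or MATE transporter expression will suggest candidate markers, but cannot prove which pump is responsible.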